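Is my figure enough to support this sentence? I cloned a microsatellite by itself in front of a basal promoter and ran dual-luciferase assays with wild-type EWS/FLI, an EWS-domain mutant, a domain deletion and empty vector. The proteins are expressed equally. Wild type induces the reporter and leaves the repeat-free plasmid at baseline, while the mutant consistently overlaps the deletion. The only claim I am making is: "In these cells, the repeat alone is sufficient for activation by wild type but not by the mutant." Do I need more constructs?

Best answer: No, your constructs suit that claim.

You would need more if you were describing the mutant as transcriptionally inactive. Taking a repeat out of its promoter can hide what a weakened EWS domain still does. Such a protein may barely register on the repeat alone while performing like wild type on the intact promoter and partly regulating endogenous genes. Anyone classifying overall function should run both reporter designs.

Your sentence asks specifically whether the repeat alone is sufficient. Removing the surrounding promoter is exactly how to test that, and even a strong signal from a native promoter would leave your conclusion unchanged. Your repeat-free plasmid also ties the wild-type response to the microsatellite, and equal expression rules out a simple shortage of mutant protein.

Go ahead with the standard presentation. Normalize firefly to Renilla, divide by the corresponding empty-vector value, and plot the independent replicates with the deletion control beside the mutant. State the repeat allele and cell line in the legend, and keep the sentence as you wrote it.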